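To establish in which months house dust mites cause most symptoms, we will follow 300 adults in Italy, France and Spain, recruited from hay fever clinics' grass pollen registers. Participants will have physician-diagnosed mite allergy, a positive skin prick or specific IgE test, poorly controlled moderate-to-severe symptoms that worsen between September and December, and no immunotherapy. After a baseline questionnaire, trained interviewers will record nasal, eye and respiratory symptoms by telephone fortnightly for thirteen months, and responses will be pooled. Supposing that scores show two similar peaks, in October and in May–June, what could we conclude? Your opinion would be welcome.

Symptom scores record what a person suffers without identifying the allergen responsible. Assigning a peak to mites therefore requires that nothing else affecting these participants rises in the same months.

The recruitment source matters most. People on grass pollen registers will nearly all be grass-allergic, and a positive mite test does not exclude that. Grass pollen peaks around May and June in Italy, France and Spain, overlapping with olive and Parietaria in the south. To explain the spring peak, pollen would only need to cause ordinary hay fever in a substantial share of the cohort, which is almost assured here. Mites might contribute in spring, but these symptoms overlap too much to separate the causes, and pooling leaves the confounding intact.

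The October peak has a different limitation. Participants qualify only if their symptoms worsen between September and December, so an autumn rise is largely built into the study. It is biologically plausible, since mite allergen accumulates after warm, humid months and people then spend more time indoors. However, anyone whose mite symptoms peak only in another season has been excluded. Autumn colds could also raise the scores, although they would have to be frequent and concentrated in October to explain the whole peak.

The supportable conclusion is that these selected, dual-allergic patients have two symptomatic seasons. The May–June peak is most likely grass pollen, while October is compatible with mites but does not independently establish their worst month. The similar heights do not demonstrate two mite seasons. To answer the original question, recruit mite-allergic patients who test negative for locally relevant pollens, drop the autumn-worsening criterion, and compare symptoms by region with pollen counts and household dust allergen levels, recording colds as they occur.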